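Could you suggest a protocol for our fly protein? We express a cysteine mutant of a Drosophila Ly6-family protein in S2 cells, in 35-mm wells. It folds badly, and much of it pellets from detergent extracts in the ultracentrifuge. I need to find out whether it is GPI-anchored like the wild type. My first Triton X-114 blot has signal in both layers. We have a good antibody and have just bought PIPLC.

Unfold the protein in 3 M guanidine before you first split the layers. Aggregates can remain aqueous even when anchored, probably because they shield the lipid, so working only with the native detergent layer overlooks part of your protein. You must then remove the guanidine, since PIPLC can fail even at 0.5 M.

1. Make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS, pH 7.4.
2. Lyse one well in 400 µL on ice for 30 minutes. Clear for 2 minutes at 16,000 × g and 4°C. Save some for a native comparison.
3. In each of two tubes, combine 120 µL lysate and 120 µL of 6 M guanidine hydrochloride. Wait 45 minutes at room temperature.
4. Add 150 µL lysis buffer and 1,000 µL wash buffer. Hold at 37°C for 10 minutes and spin unchilled for 10 minutes at 21,000 × g.
5. Draw off the upper layer completely. Add 550 µL wash buffer to the remaining 50 µL or so and chill until clear. Guanidine is now near 0.04 M.
6. Give one tube 8 U PIPLC and keep both at room temperature for 2.5 hours.
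7. Repeat the warm separation. Add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.

An anchor shows itself as a weaker detergent band in the enzyme tube. The aqueous gain may be much smaller, since the cleaved protein sticks poorly to PVDF. Slightly slower migration is supporting evidence.

Reprobe for an endogenous anchored protein. If that also stays put, add another wash and check the enzyme before interpreting your mutant. These conditions rest on limited, qualitative work with other proteins, so compare native and denatured partitioning to see whether masking occurs in your fly cells.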